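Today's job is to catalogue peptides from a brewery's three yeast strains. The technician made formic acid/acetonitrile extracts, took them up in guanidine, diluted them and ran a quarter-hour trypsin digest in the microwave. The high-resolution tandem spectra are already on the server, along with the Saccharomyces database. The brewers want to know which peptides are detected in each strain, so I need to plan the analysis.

Trypsin probably skipped many sites here, and a default search cannot reveal that, because it never considers heavily miscleaved sequences. I need the raw evidence: neutral masses, z × (m/z − 1.0073), for everything fragmented. If many exceed 3,000 Da, I should start at five missed cleavages, with mass, length and charge limits accommodating about 6,000 Da. That could more than double my list compared with two, although I am extrapolating from bacteria. To check, I'll step the limit upward from two at a fixed 1% FDR and adopt the value where counts level off.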